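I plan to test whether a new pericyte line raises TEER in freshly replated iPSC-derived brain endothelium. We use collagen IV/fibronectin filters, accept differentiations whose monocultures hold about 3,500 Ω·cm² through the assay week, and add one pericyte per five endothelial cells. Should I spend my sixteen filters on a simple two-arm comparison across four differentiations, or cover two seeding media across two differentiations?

You will be measuring cells shortly after dissociating them, and handling can depress function enough that mere recovery looks like improvement. With this endothelium, seeding even fresh cells without a day in 10 µM Y-27632 can halve resistance. Pericytes then restore it and appear to induce a barrier.

That illusion needs a weakened monoculture, one that peaks low and fades within days. Your acceptance rule admits only controls that stay at the level of healthy, well-attached sheets, so that deficit is absent from your comparison.

Run the simple design with your usual seeding. Use duplicate filters per arm in each of the four differentiations, keep both arms in endothelial medium, and measure daily. A reproducible gain over those controls can be read as further tightening.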